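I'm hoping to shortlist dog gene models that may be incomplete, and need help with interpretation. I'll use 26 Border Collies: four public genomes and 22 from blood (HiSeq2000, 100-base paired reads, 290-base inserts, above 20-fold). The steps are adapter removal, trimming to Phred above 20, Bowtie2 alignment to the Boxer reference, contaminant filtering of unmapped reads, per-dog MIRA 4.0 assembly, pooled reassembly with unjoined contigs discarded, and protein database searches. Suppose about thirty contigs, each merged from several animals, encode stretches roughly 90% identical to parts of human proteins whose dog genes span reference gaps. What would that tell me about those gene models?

Let's start by asking whether we could have built sequences that no dog carries. Unmapped reads are enriched for junk, and library PCR, leftover adapters and repeats can all produce false joins. But trimming leaves us with base errors of roughly 1% or less, and consensus removes most of those. To explain this result, errors would have to recur in separately assembled dogs, resemble human proteins, and favour genes that span reference gaps. We might get an occasional chimera of real sequence, but hardly thirty invented coding fragments.

Next, what else could our handling do? Blood tubes, anticoagulant and extraction chemistry mainly affect yield, while reagents and handlers can add microbial or human DNA. Human DNA escaping the filter would match human proteins at nearly 100%, whereas 90% is ordinary for dog orthologues. PCR underrepresents GC-rich sequence, trimming shortens difficult reads, and the contaminant filter may remove conserved dog sequence. Bowtie2 takes away reads that fit elsewhere, and discarding unjoined contigs loses poorly recovered regions. Those side effects mostly shorten our list.

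Could we be assigning a paralogue or pseudogene to the wrong gene? That is possible for an individual contig, especially in a large family, but it poorly explains the repeated correspondence with gaps. We can rank candidates by whether the match supplies the part missing from the dog protein, and whether read mates anchor beside the gap.

So we would conclude that these gene models are very likely incomplete, with real coding sequence lying in the Boxer assembly's gaps, and they belong on our shortlist. The sequence is probably common to dogs generally, since an assembly gap is no evidence that Boxers lack it. We would have candidate missing exons, with full transcript structures still to be established, and probably only a subset of the affected genes.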